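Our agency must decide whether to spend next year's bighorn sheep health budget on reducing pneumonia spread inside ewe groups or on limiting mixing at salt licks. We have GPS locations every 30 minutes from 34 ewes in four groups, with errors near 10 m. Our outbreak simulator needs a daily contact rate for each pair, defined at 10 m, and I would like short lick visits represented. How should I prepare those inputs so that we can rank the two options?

Before anything enters the simulator, set each pair's interpolated rate beside the rate from its recorded fixes. Filling in tracks will expose brief links at licks, yet it can also weaken links inside groups. Each ewe's fitted path can stray several metres from her fixes, with nothing holding her beside her neighbours. Total contact may fall even as the network gains connections. Your simulator could then understate spread within groups and favour lick management for the wrong reason.

1. Fit individual continuous-time movement models and predict all ewes at the same minutes. Check whether displacements from the fixes are an appreciable fraction of 10 m.
2. Calculate w = f(distance) × g(lag), where f is one inside the threshold and otherwise zero. Direct exposure takes only zero lag. If you simulate contaminated licks, take g = exp(−lag/T), with T the mean persistence of contamination, and distinguish who followed whom.
3. Reduce predictions to half-hour blocks, then compute daily rates. Summing minutes inflates totals and can hide losses. Accepting a block for a single close minute may still leave losses, as successive predictions are strongly correlated.
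4. Classify pairs as gained, lost, higher or lower, separately inside and across groups. Where fixes put two ewes together, inspect how far apart the models put them.
5. Take rare links and their locations from the predictions. If group-mates have declined, run the simulator with both their raw and their interpolated rates, and present both rankings. A joint movement model is another possibility, though unproven for this purpose.
6. Rerun with 5 and 15 m thresholds and different fits. Neither network is ground truth, so subsample fine-scale or simulated tracks of flocking sheep to estimate missed and false contacts.

If the preferred option changes between runs, tell the agency that these data do not yet settle the choice.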